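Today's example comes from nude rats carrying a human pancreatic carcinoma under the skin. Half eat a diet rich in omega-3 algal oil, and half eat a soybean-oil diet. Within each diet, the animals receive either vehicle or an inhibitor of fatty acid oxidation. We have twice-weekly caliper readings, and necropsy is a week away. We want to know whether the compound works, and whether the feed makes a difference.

Ask yourselves what sits between the jaws of the caliper. There are living cancer cells, but also dead tissue, fluid and stroma. In xenografts in mice fed fish oil, inhibiting the fat-oxidizing enzyme ACOX1 can deplete cancer cells without measurable shrinkage, apparently because fluid, necrosis and perhaps stroma take their place. A balance is probably fooled too. The evidence is limited, and we cannot assume rats behave alike, but we could miss an entire response.

So declare now that viable cancer burden is your primary endpoint. Calipers still serve for randomization, growth curves and humane limits.

Collect every arm after the same treatment duration, even if the curves overlap. Photograph and weigh each tumor, bisect it, drain it in a standard way and weigh it again. The difference is fluid. Gently fix and paraffin-embed complete cross-sections, then cut at least three evenly spaced levels. Stain for pan-keratin, vimentin and nuclei, with neighboring H&E sections to locate necrosis.

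Now comes the part that matters most. Scan the whole section. If you choose handsome, intact fields, you choose the places where the cancer survived. Working blind with fixed thresholds, score only keratin-positive cells with intact nuclei outside necrosis, because debris can stain too. Leave out skin, and tally vimentin-positive, keratin-negative stroma separately.

Divide viable cancer-cell area by total tissue area, counting necrosis and stroma but not tears or drained cavities. Multiply that fraction by drained weight to get one burden per rat, and report both components. Compare drug with vehicle within each diet, then test the diet-by-drug interaction on log burden.

Finally, check the software against hand annotations in every arm, and log tissue loss by group, since torn sections may come from your best responders. If size and burden disagree, see whether fluid, necrosis or stroma accounts for it.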